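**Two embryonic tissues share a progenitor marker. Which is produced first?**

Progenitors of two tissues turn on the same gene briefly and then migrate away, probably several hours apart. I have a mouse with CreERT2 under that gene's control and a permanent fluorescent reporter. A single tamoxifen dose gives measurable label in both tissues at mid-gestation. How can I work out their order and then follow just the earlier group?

Most people would give tamoxifen as early as possible and call the best-labelled tissue the earlier one. That can reverse the answer. One dose can act for at least a day, covering both groups, and the group making more Cre may recombine better. With T in the primitive streak, expression rises, and early dosing labels later mesoderm about threefold more completely. Dosing a day before onset yields only scattered cells, and lowering the dose has not been shown to give selectivity.

Work from the other end of the window. Use two-hour matings and postpone tamoxifen by a few more hours in each group of litters. Once both tissues have formed, calculate labelled area divided by total area for each within the same embryo. The tissue that loses its label first is the earlier one, because its progenitors had already shut off the driver.

To follow that group alone, use another driver that the later lineage lacks. Also compare Cre staining across stages with identical imaging, since a steady or falling driver may not have this bias.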